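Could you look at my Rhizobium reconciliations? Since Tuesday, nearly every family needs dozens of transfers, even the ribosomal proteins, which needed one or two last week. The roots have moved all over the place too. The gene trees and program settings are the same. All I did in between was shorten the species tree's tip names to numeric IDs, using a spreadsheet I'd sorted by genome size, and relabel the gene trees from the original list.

The renaming has almost certainly scrambled your labels. If the species tree was numbered from the sorted spreadsheet and the gene trees from the original list, the same ID now means different genomes in each. Every label is still valid, so the program runs happily, then invents transfers and moves roots to explain the mismatch. That is why even the ribosomal proteins are affected.

I haven't seen the files, but you can confirm it in minutes by comparing which strain a few IDs refer to in the two lists. Alternatively, reconcile one ribosomal family using last week's files with the full names, which should bring back one or two transfers.

To fix it, make one table of genome accessions and IDs, and use a script to relabel both the original species tree and the original gene trees from it. Match whole names, so that strain 1 doesn't also alter strain 10, and use IDs like G001, which can't be mistaken for support values. Translate the IDs back and check that you recover the original trees. If the two lists turn out to agree, look for partial name matches or a spreadsheet column that was sorted on its own.

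Once that ribosomal family matches last week's result, rerun all the rooting and reconciliation done since Tuesday. The alignments and tree inference don't need repeating.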